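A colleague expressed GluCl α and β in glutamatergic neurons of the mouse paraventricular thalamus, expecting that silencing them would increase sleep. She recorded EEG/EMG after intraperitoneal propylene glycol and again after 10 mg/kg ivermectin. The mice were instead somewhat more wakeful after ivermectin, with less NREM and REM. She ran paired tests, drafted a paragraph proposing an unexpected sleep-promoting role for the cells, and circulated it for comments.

Using each mouse as its own vehicle control is customary, but it merges silencing with ivermectin's direct effects. At 10 mg/kg, the drug alone can cause exactly these changes, and could even conceal the extra sleep she predicted. The draft should say that the pattern matches ivermectin's own action and make no claim about the cells.

She should prepare surgically matched β-only mice, which have no functional channel, and record a baseline day plus at least 48 hours after 5 mg/kg. There appears to be little room below that, as 2.5 mg/kg may fail even with both subunits. Because this guidance has slender support, her own confidence intervals must exclude meaningful sleep shifts in controls, and she should confirm silencing on day two using c-Fos with a cell-type marker.

Both groups should then receive vehicle followed by the validated dose at the same circadian time, with four-day recordings split by day and lighting phase. The result to report is the two-subunit group's ivermectin-minus-vehicle change minus that of the controls, tested as a group × treatment interaction.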